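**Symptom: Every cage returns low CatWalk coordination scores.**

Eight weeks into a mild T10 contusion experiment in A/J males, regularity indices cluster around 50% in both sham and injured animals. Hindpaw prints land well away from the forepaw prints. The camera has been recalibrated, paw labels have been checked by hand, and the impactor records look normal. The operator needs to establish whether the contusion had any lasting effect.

**Likely cause:** This is ordinary A/J walking. The familiar expectation of 95–100% regularity does not fit the strain, and low sham scores alone do not imply surgical damage. With step order and placement already poor, a mild contusion may barely move either measure.

**Remedy:** Switch the analysis to paw support.

1. Keep at least three crossings without pauses for each animal.
2. Total the time when the only contacts are the two front paws or the two rear paws. Express it as a percentage of analyzed time. This is girdle support, your primary readout.
3. Calculate the corresponding percentage for four-paw contact as your secondary readout.
4. Compare per-animal means with those of concurrent A/J shams, using two-sided tests.
5. Repeat with adjustment for speed, which itself alters support.

**Verification:** Consult Basso scores. If they remain depressed while gait shows nothing, suspect an insensitive measure before concluding that the mice recovered.

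**Caution:** This outcome ranking has not been widely confirmed. Verify it with local sham and injured animals, particularly before using females or earlier endpoints.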